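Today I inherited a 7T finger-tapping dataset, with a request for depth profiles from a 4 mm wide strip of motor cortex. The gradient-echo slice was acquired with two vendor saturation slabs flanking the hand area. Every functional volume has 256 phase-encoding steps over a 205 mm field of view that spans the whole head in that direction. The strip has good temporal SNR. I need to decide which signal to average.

Could tissue under the slabs contaminate my strip? That happens when slabs alone define a line: their soft edges leave signal far beyond the gap, and without phase encoding it all sums together. I would then have to calibrate the gap downward or use sharper bands.

These runs, however, are phase encoded across the whole head. Anything incompletely suppressed lands in its own voxels, and nothing folds in. No gap calibration is needed. I'll draw the 4 mm region, assign cortical depths and average within each depth as usual.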